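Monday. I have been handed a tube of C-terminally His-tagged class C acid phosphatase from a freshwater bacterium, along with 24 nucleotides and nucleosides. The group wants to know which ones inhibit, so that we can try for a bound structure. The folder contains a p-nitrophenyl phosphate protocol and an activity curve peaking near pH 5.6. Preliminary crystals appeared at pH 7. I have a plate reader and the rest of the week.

My first instinct is to screen at the peak, but that could lose real inhibitors. A ligand can stimulate there and inhibit at pH 8. The evidence for reversal is slender and its cause unsettled, so I must check directly. Every compound gets every pH.

First, I will make 50 mM sodium acetate at pH 5.6, Tris at pH 8, and a phosphate-free pH 7 buffer to match the crystals. Each gets 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100.

Next, I need a linear time course in each, starting with 15 nM enzyme and 1 mM substrate. If pH 8 is sluggish, I will add time or enzyme and keep the condition.

Then I will test all 24 at 100 µM in replicate, adding 1 mM for likely weak binders if they dissolve. Timed 60 µL samples go into 100 µL of 3 M NaOH before reading at 405 nm, since nitrophenol colour varies with pH. I will subtract enzyme-free blanks and divide by the vehicle rate at the same pH.

The decision rule matters most. Reproducible inhibition beyond control scatter at any pH keeps a compound, and I will record that pH. I must not average across conditions. Only compounds that inhibit nowhere get dropped.

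Anything that stimulates gets a dose series across pH. I would also check tag-free protein and run size-exclusion chromatography, because a tag can alter both assembly and ligand response.

For hits, I will vary substrate (S) and inhibitor (I) at the inhibitory pH and compare the competitive model, v = Vmax·S/[Km(1 + I/Ki) + S], with alternatives. I need Km at each pH, since a Km shift alone changes percentage inhibition. Last, I will repeat in a second buffer to exclude buffer effects. Later experiments should favour the inhibitory pH, though that promises nothing about crystals.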